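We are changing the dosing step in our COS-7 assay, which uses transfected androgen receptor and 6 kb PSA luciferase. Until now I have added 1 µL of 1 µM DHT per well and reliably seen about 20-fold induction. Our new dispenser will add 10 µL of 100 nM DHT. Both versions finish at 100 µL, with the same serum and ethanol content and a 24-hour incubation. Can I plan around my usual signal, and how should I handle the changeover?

Your final DHT concentration is 10 nM either way, because the tenfold larger addition cancels the tenfold weaker solution. You can plan around your usual induction.

Predictions become risky when someone lowers the concentration the cells see and trusts tight receptor binding to preserve the response. The PSA promoter can lose nearly all its induction by 1 nM in COS-7, even though a tandem-element reporter still performs well. Experience varies among labs, so check with your own dilution series if you ever reduce the dose. Here, the dose, promoter, cells and timing all match what you have already measured, and you need neither a new reporter nor a new curve.

Treat this as a routine equipment change. Prepare the working solution fresh, prime the tubing and verify the delivered volume. On the first plate, dose some replicate wells by hand and others by dispenser, each with matching vehicle wells. Divide each treated mean by its vehicle mean. If the inductions agree within your normal scatter, carry on with the dispenser.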